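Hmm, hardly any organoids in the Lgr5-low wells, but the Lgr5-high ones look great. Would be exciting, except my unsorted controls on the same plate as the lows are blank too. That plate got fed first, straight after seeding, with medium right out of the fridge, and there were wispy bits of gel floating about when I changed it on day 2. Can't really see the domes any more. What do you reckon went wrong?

My best bet is that the cold medium broke up your domes. Matrigel and BME soften again when chilled, and straight after seeding they may not have set at all. The cells probably left with those wisps on day 2, or settled on the plastic. With the unsorted controls blank too, this plate can't tell you anything about the Lgr5-low cells.

Two other things could have contributed:

- The gel may have been too dilute. Leftover liquid on the pellet weakens it, so remove as much as you can and keep the final mix at about 70% matrix or more.
- The domes may have lifted off. Use a dry, tissue culture treated plate, prewarmed for at least an hour, and pipette gently down the wall.

Have a look under the microscope before you bin it. Ragged remnants or cells stuck to the plastic fit with dissolved gel, whereas whole floating domes suggest poor attachment. If the domes turn out to be intact with cells inside, check whether that plate's medium was missing something, such as Y-27632 or a growth factor.

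For the repeat:

- Keep the cells and matrix on ice, then seed your usual dome volume onto the warm plate.
- Let the domes set at 37°C for 15 to 20 minutes, then add medium warmed to 37°C, with 10 µM Y-27632 for the first two or three days.
- Put highs, lows and unsorted cells on every plate, at equal cell numbers and in at least three wells each.
- Photograph the domes after feeding and on day 1, so you know the cells were there.

Before spending another sort, try a few cell-free domes with warm and cold medium. If even the warm ones fall apart overnight, try a fresh aliquot or lot of matrix. Your difference may well be real, since Lgr5-high cells often form organoids better, but only believe it once the controls beside the lows grow.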